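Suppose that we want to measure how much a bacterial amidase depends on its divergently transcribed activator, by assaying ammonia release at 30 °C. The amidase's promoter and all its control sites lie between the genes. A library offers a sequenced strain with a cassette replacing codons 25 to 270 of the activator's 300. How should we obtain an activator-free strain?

A stock deletion next to the measured gene invites caution, since one cut through shared material can destroy two functions and exaggerate the role of the first. Thus the E. coli Keio deletion of yqhC removes the beginning of yqhD, whose lost activity then masquerades as lost activation.

For that to happen, the replaced DNA must include some of the target or its controls. Here it lies wholly inside the activator gene, beginning about 70 bases from the intergenic region. Most of the activator is gone, while every element of the amidase remains.

Rebuilding would therefore gain nothing. Order the library strain, assay it against its parent, and interpret the difference in the ordinary way.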